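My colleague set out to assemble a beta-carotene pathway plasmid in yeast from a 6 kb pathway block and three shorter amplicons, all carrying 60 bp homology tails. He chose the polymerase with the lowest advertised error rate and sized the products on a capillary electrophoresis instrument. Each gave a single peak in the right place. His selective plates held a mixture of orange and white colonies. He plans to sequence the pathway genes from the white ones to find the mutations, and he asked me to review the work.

The white colonies may have no pathway block to sequence. Long amplicons can have incomplete ends, and routine capillary sizing cannot reliably distinguish 6 kb from a product 60 bp shorter. Cells can still grow by closing up the marker and origin. This can spoil more assemblies than point mutations do.

The omitted check is a second PCR on each purified, diluted fragment, using roughly 20-base primers at the very tips of the tails. Reusing the tailed primers would conceal the defect by repairing it. He should include a blank and, if possible, a verified assembly. If that assembly amplifies while the block fails, he should remake the block from source DNA with another enzyme, such as PrimeSTAR GXL, and check again. If both fail, the assay needs work. A band proves only that some copies are complete.

A modest loss of fidelity is acceptable provided he sequences the clone he keeps. This explanation rests on limited evidence, so he should also amplify across every junction in the white colonies and look for repeated loss on both sides of the block.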